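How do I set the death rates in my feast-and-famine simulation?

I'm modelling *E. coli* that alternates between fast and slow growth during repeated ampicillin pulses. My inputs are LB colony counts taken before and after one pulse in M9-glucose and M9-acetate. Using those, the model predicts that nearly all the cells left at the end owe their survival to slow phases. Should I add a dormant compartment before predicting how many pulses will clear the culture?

Best answer: Check the survival inputs first. Rich agar can kill wall-damaged cells that would have regrown in M9. This can lower fast-growth survival by well over tenfold while sparing the slow-growth estimate. Your model compounds that error with every pulse and could predict clearance far too early.

Repeat the pulse and measure most probable number (MPN). Resuspend washed cells to their original volume in their own drug-free M9 medium, then make perhaps eight tenfold series in it, ending in sterile wells. Incubate at the growth temperature with evaporation controlled, allowing lag plus about 28 doublings, until the pattern stops changing. An MPN calculator gives the concentrations. Survival per pulse is S = MPN after/MPN before, and the average net death rate over duration t is −ln(S)/t.

Plate those suspensions as well, and keep your old inputs only for conditions where both methods agree. The bias is too poorly characterized to fix with a borrowed multiplier.

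These counts also cannot justify a dormant compartment. Growing cells can survive ampicillin, so you would need imaging to establish dormancy.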